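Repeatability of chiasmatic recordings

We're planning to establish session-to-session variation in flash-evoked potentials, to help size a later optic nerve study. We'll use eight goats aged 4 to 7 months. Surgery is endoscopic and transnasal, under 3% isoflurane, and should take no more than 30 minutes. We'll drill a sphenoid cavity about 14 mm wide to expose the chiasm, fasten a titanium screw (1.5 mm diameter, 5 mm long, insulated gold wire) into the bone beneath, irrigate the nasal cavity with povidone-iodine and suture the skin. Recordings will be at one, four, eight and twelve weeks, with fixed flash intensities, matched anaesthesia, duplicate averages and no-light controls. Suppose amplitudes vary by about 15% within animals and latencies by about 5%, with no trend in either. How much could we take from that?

A screw fixed in bone records the summed activity of nearby visual fibres from the same position at every session. Amplitude depends on the number and synchrony of those fibres, as well as electrode contact and anaesthetic depth, while latency mainly reflects retinal processing and conduction time. Latency is therefore usually the steadier measure, as in your figures.

Drilling so near the chiasm raises the question of whether you would be monitoring a damaged pathway. However, the screw is anchored in the bone beneath it, and injury that mattered here would have to change the response between sessions. Continuing compression or ganglion cell loss should reduce amplitudes or lengthen latencies over twelve weeks, while recovery from bruising should do the reverse. You would have seen neither. A small, fixed deficit from surgery would be part of the baseline in both arms of the later study and would not undermine this repeatability estimate.

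You could therefore conclude that the preparation is stable from one to twelve weeks and use the figures for planning. Treating them as within-animal coefficients of variation, the difference between two sessions has a standard deviation of about 21% for amplitude and 7% for latency. In a single goat, a change would need to exceed roughly 40% or 14%, respectively, to stand out from ordinary variation at the 95% level.

For two groups compared on change from baseline, with 80% power and two-sided 5% significance, you would need roughly 18 to 20 goats per group to detect a 20-percentage-point amplitude difference, or about nine for 30 points. A 10-point latency difference would also need about nine. Eight goats measured four times place the true amplitude variation at roughly 12 to 21%, so allow some margin, particularly if lesion severity will vary. Averaging two baseline and two follow-up sessions would roughly halve the variance due to session noise.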